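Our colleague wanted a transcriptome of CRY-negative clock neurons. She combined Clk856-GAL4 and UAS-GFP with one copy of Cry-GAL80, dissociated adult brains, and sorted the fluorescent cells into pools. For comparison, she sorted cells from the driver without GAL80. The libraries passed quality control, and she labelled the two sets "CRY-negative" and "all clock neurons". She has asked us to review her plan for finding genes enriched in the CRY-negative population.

The gene list depends on the "CRY-negative" label, which has not been established. A neuron that contains CRY can still make too little GAL80 to inhibit its GAL4, and it will then be sorted with the rest. With DvPdf-GAL4, a single Cry-GAL80 copy turns off the fifth s-LNv and the CRY-positive LNd but leaves the CRY-containing, PDF-positive s-LNvs fluorescent. That qualitative pattern cannot be assumed for her driver, so she needs her own check.

Before testing for enrichment, she should image intact brains of the sorted genotype alongside siblings without GAL80. CRY and PDF co-stains will identify the cells, and she should examine projections as well as somata, starting with the most strongly driven groups. Abundant Pdf reads in her existing libraries would be a useful warning, although stray RNA can also produce them.

If CRY-positive cells remain green, she can try a second GAL80 copy, or add Pdf-GAL80 if they are PDF neurons, then image again and re-sort. Otherwise, she must describe those pools as mixed and cannot assign their enriched genes to CRY-negative neurons.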